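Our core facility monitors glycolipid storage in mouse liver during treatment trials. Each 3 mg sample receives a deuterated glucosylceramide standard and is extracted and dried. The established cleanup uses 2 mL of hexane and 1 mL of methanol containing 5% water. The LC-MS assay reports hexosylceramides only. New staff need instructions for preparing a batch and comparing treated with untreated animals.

Use the established solvents unchanged. Methanol with 5% water is a poor choice for free ceramides, which lose over half their signal relative to dry methanol as they shift into hexane. This assay reports only hexosylceramides, whose sugar head group keeps them in the methanol at this water content.

1. Confirm that the standard went in before extraction, because it must experience the same handling as the analytes.
2. Add both solvents to the dry residue and vortex three times, for 30 seconds each, so that the lipids equilibrate.
3. Spin for five minutes to obtain a clean boundary.
4. Take off the top layer, since it carries most of the triglycerides and cholesteryl esters.
5. Evaporate the remaining layer with nitrogen at 30°C and redissolve it for injection. With the fat gone, less dilution is needed.
6. Calculate amounts from analyte-to-standard ratios, normalize to tissue mass, and compare the groups. Include the routine pooled control to reveal drift or fat carryover.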